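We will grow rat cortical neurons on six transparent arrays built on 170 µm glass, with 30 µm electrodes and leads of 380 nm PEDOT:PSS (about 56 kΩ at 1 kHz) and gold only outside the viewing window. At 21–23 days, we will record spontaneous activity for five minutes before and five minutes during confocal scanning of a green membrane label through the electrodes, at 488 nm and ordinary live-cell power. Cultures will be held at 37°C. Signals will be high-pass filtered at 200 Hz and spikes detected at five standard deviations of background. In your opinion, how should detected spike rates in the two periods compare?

The same electrodes and neurons serve in both periods, so the main thing that doesn't cancel is the light. A scanned beam can produce photoelectric or photothermal transients, and line-rate components would pass your 200 Hz filter. To mimic spikes, they would need to reach your threshold, roughly 15–30 µV. Added noise could instead raise a recalculated threshold and hide small spikes. However, PEDOT:PSS this thin absorbs weakly at 488 nm, its large capacitance turns small photocurrents into very small voltages, and the gold is outside the scanned field. At ordinary imaging power, I would expect artefacts to stay within the background noise.

Illumination could also change real firing through heating or dye phototoxicity. Microwatts to tens of microwatts should warm the culture by well under a degree, and five minutes of gentle imaging is unlikely to injure it appreciably.

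I expect essentially the same detected spike rates before and during scanning, with similar noise and waveforms. Bursting will make individual five-minute windows differ, but without a consistent direction across the six arrays. Apply each electrode's pre-scan threshold to both periods, and confirm that events aren't locked to the line or frame clock.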